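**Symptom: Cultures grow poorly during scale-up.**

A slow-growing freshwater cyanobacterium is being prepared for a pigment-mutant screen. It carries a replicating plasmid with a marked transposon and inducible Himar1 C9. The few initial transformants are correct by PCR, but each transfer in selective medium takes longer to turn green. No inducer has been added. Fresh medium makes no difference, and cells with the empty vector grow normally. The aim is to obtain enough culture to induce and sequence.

**Likely cause:** Background transposase expression may be destroying the plasmid through excision or interrupting essential genes. This diagnosis is an inference, so passage transposon-only and transposase-only controls. Healthy growth of both supports it. Restarting with the same construct will probably repeat the decline, because losses accumulate with every division.

**Remedy:** Replace C9 with Himar1 E137K by restoring glutamine at position 131. Put it under both an inducible promoter and a theophylline riboswitch, favouring low background. The goal is the highest activity this host can sustain, and you can offset the lower rate by inducing more cells. C9 remains the first choice for short expansions on temperature-sensitive plasmids in hosts that tolerate it.

**Verification:** E137K is stable and active in Chlamydia, but may behave differently here. Passage it under selection alongside the empty vector for at least the entire scale-up period. If it also fades, try Q131R alone or wild type. Once it is stable, test each inducer and their combination, and compare unique chromosomal junctions with those in an uninduced sample.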